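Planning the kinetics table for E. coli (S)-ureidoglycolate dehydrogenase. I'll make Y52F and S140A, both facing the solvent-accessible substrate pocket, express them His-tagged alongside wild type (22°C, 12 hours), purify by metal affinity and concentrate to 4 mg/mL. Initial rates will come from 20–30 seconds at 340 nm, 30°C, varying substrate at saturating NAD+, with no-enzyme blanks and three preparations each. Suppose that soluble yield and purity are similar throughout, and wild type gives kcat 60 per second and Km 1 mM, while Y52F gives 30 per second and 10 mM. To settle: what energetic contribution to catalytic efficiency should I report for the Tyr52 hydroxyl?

Let's put the efficiencies on the board first. Wild type gives 60 per second divided by 1 mM, or 60,000 per molar per second. Y52F gives 30 divided by 10 mM, or 3,000 per molar per second. We have a twentyfold loss, made up of twofold in kcat and tenfold in Km.

Before we assign that to the hydroxyl, could the substitution simply have misfolded the enzyme? If inactive protein explained the loss, about 95% of the preparation would have to be dead, and we would see kcat collapse with Km unchanged. Instead we keep half the turnover, with similar soluble yield and purity, after a conservative change in an accessible pocket. Even if the whole kcat drop came from inactive protein, we would still have the tenfold Km effect, worth about 1.4 kcal/mol. Small local rearrangements remain possible, but general structural damage is a poor explanation.

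We should also ask whether the mutant's higher Km leaves its curve poorly defined. Separating kcat from Km needs substrate well above 10 mM, ideally around 50 mM. However, their ratio comes from the slope at low substrate, so it holds up even if the plateau is uncertain. A 20% error in that ratio would move our answer by only about 0.1 kcal/mol.

Now we convert, using ΔΔG‡ = RT ln(20). At 303 K, RT is 0.602 kcal/mol and ln(20) is 3.00, so we report about 1.8 kcal/mol, or 7.5 kJ/mol, as the apparent contribution of the Tyr52 hydroxyl to transition-state stabilization, measured from free substrate and NAD+-bound enzyme. About 1.4 kcal/mol appears in Km and 0.4 in kcat. That fits a hydrogen bond that helps bind and position the substrate rather than an essential catalytic group, although we shouldn't label the Km term a pure binding energy, since Km need not equal Kd.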